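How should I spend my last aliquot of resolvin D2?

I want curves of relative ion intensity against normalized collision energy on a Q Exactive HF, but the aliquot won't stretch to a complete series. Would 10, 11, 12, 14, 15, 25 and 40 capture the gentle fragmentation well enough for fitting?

You risk measuring one spectrum five times, because lipid mediator intensity patterns on the HF are often almost flat below about 18.

Since a 10-60 sweep is out, start with about 15 scans each at 10, 14, 18, 20 and 24. Keep your low values if the first three differ beyond scatter. Otherwise, find where the flat part ends, going higher if necessary, and try concentrating your remaining settings above that, though this may not equal a sweep's accuracy. Report the flat part as measured, and use the fit only above it.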